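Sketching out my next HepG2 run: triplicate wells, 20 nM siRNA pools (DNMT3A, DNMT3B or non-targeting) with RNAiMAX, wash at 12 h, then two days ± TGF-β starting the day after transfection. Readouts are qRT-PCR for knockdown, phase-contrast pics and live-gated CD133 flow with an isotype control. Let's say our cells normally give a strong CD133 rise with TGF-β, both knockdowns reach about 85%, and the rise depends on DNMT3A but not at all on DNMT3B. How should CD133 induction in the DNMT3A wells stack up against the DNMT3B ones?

You'd expect much weaker CD133 induction in the DNMT3A wells, with the DNMT3B wells rising as strongly as the non-targeting ones. An 85% knockdown leaves some transcript, and existing protein takes time to turn over, so a small residual rise after DNMT3A silencing would be unsurprising. Your readout falls about three days after transfection, comfortably within the usual siRNA window.

Could the transfection itself stress the cells enough to blunt their TGF-β response? To erase your comparison, it would have to nearly abolish induction in every arm. That is unlikely with 20 nM siRNA and RNAiMAX, a mild, routine treatment that you wash off before adding cytokine. Nor could it create the difference, since all three arms get the same lipid and siRNA dose. Any general dampening would be shared, and your non-targeting wells with and without TGF-β already measure the response of transfected cells.

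For each siRNA, take the isotype-subtracted median CD133 fluorescence of live cells and compare the TGF-β wells with their own untreated partners, doing the same for percent positive. That separates induction from any change in baseline.

The expected ranking holds. DNMT3B knockdown should leave a strong rise about equal to the non-targeting control, and DNMT3A knockdown should give a clearly smaller one, leaving CD133 much closer to its untreated level.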